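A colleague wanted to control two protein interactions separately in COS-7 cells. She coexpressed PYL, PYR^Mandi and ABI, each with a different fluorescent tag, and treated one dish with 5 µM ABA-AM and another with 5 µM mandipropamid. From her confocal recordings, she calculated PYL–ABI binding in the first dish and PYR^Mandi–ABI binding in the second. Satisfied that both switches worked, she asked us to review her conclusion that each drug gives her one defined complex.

PYR^Mandi was engineered from an abscisic acid receptor and still responds weakly to 5 µM ABA-AM, even with PYL competing. Her first dish therefore probably contains both complexes. Mandipropamid does not detectably activate PYL, so her reading of the second should hold. She should analyze both pairs under each drug, then titrate ABA-AM downward. Near 200 nM, she can expect unwanted binding below 10% while PYL still recruits ABI. That dose rests on limited evidence, so she should remeasure both pairs there before claiming separate control.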